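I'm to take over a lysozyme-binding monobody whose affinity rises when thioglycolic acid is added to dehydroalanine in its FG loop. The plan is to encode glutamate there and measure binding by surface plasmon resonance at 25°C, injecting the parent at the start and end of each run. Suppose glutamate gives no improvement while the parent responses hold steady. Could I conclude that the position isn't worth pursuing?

A decaying chip comes to mind first, but steady parent responses would rule that out.

What bothers me is that I'd be judging one molecule by a near copy with a different manufacturing history. Matching charge and size leaves out whatever else the manufacture changed. My adduct passes through a flat alpha carbon and can emerge D or L, while glutamate comes off the ribosome all L. If the gain needs the D form, or a loop shifted by the reactions, I'd abandon a useful site.

In an amyloid-inhibiting antibody, lysine can miss a cysteamine adduct's gain even after the same treatment. That is thin evidence with an unsettled cause, so for my monobody it's only a suspicion.

Still, a negative would speak only for glutamate. I'll run parent, adduct, glutamate variant and chemically treated glutamate variant over the same concentrations. If the adduct alone binds better, I'll keep the position and optimize with close relatives of the thiol.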